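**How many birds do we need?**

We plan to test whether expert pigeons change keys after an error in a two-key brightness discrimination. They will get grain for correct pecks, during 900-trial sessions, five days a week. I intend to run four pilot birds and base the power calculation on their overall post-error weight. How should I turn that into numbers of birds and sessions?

**Best answer**

Your calculation rests on an average over potentially different states. Such averages understate an effect that only one component shows. Plant pathologists meet this when a resistance gene relieves yellowing but not curling, and their combined disease score barely improves.

Your equivalent of curling would be spells of pecking one key regardless of brightness. In mice, these contribute so many errors that pooled weights can indicate repetition although engaged animals switch. That is only a suspicion for pigeons, but you could be powering for an effect of the wrong size and sign.

Inspect the pilot for positive error weights that remain flat over about seven lags, and for repetition that rises with consecutive errors. Specify a latent-state model (GLM-HMM) as the primary analysis, comparing one to four states on held-out sessions. If one state predicts equally well and neither sign appears, pool. Otherwise, assign trials above 0.8 posterior probability, choose the number of birds from the engaged weight and its variation, and schedule sessions by their yield of engaged errors.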